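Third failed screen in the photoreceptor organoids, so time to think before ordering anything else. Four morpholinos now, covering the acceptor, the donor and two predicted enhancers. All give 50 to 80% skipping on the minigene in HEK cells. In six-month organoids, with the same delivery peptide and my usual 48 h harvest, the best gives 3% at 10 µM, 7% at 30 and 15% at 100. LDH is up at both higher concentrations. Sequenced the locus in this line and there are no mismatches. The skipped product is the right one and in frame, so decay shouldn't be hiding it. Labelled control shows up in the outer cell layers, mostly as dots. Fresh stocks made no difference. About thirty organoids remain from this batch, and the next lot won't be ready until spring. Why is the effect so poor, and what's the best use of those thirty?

My best bet is that 48 h is too early. In mature retinal organoids, morpholino skipping can build for a month, probably because the oligo persists in nondividing cells while penetration, endosomal escape and transcript turnover are slow. Next is lasting endosomal trapping: the dots suggest uptake without much escape yet, and the minigene shows that the sequences can work. Less likely, photoreceptors enforce inclusion more strongly than HEK cells do.

I'd stop screening morpholinos and stay at 10 µM, since higher concentrations are toxic. The slow rise may not hold for every target, so test it with three organoids per condition and harvest:

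Give six a single dose of the best peptide-morpholino, six weekly doses, and six a control morpholino with peptide weekly. Harvest at days 14 and 28. Keep medium changes consistent, since they determine how long a dose stays available, follow LDH, and keep twelve in reserve.

If skipping climbs well above 3%, timing mattered. Expect the most with weekly dosing at day 28, and look for phenotypes then or later.

If it stays flat, order your best site as a 2'-MOE phosphorothioate, which often works in retinal organoids without a carrier. Check it on the minigene first, then give it to three reserves at 10 µM. Give three others a validated morpholino against another photoreceptor-expressed transcript, using your peptide. Replenish both at medium changes and harvest at day 28.

If the positive control fails or only the MOE works, blame delivery. If the control works but both target oligos fail, suspect the site and try combining your two best morpholinos on the last six. If everything fails, use them for AAV-delivered U7 antisense RNA.

If the gene is also expressed in inner cells, assay dissected outer layers, because the poorly reached core could be diluting your signal.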